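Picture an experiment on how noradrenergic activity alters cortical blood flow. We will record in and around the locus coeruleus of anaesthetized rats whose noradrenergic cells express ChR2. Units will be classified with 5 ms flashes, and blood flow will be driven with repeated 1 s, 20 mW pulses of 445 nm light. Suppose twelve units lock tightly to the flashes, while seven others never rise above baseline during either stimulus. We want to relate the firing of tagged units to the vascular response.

It would be a mistake to add those seven to the tagged group on the grounds that locus coeruleus neurons are sometimes slow. Think about when that argument applies. In rats, brief flashes do miss some opsin-expressing cells in this nucleus, and those cells reveal themselves by firing faster during light lasting up to a second. When you have such units, you count them provisionally and, as results differ between labs, check that long pulses excite only labelled cells.

Now look at our blood-flow stimulus. It lasts a full second, and none of the seven speeds up. Whether slow excitation comes from a small photocurrent or from some indirect route, these units show none of it. The short and long pulses pick out exactly the same cells, so our usual criterion has discarded no light-excited unit.

The twelve, meanwhile, have tight locking, which is good positive evidence. We classify them as tagged, leave the seven untagged, and relate blood flow to the firing of the twelve.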